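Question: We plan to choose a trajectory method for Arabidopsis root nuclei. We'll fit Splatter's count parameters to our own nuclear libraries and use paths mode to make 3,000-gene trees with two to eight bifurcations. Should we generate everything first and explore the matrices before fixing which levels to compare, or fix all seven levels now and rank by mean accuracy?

Best answer: The usual objection, that nuclei give sparser counts than whole cells, is largely met by fitting to your own libraries.

Realistic counts don't guarantee a realistic shape, though. Whenever a program builds a structure from random local steps, distant parts can land together while their labels still say they're far apart. The more parts there are, the more often it happens.

Your eight-bifurcation trees may therefore contain bridges between supposedly unrelated root lineages. Methods differ in how readily they cross these, so the overall mean could reward tolerance of bridges when you wanted skill at branching. I can't say how common they'll be with plant parameters.

Explore first, before seeing any scores. In Splatter's paths mode, non-adjacent segments increasingly lie close together as bifurcations are added. For every tree, find what share of nearest-neighbour links connect branches with no branchpoint in common, both in normalized expression and after embedding. This is an unvalidated measure, so also inspect plots coloured by true branch. Rank methods on the levels where such links are scarce, and list the others separately. Then see whether the winner holds on equally screened trees from a differently built simulator, such as PROSSTT, keeping cells per branch constant.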